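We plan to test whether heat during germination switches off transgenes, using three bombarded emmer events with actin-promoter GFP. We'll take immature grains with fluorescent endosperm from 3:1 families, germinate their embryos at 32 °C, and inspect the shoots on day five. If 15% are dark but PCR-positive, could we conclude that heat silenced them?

Your "before" and "after" come from different tissues. In any such comparison, a difference that was there all along looks like a change caused by the treatment.

You are taking bright endosperm to mean that every shoot would otherwise have glowed. In bombarded emmer, roughly a tenth don't, without any heat, for reasons that remain unproven. Depending on the event, the share ranges from almost none to all, and a 3:1 endosperm ratio doesn't exclude it. You would tend to overstate heat's effect, or find one that isn't there. PCR shows only that the gene is present.

So 15% wouldn't support your conclusion until you had measured each event's ordinary disagreement between endosperm and seedling. Randomly divide each event's bright grains between normal temperature and 32 °C, track the embryos individually, and score shoots at the same developmental stage. Compare dark fractions within events, and attribute to heat only an excess over that event's own control that is larger than sampling error.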